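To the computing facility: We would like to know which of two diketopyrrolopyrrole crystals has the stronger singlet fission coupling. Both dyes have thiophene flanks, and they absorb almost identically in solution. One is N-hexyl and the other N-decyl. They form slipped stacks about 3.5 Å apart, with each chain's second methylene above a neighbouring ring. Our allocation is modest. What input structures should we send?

Please send the complete dimers, because the parts we would normally prune sit on the adjacent molecule's π system. Groups in that position may influence how two chromophores interact even when they leave no mark on either one's spectrum.

The precedent comes from calculations on perylenediimides with large lengthwise and small sideways offsets. Their chains can strengthen or weaken the coupling, up to roughly twofold, probably by such contacts, and at least ethyl is needed to capture this. We cannot assume the same size or direction for your dyes, but a hydrogen or methyl cap would erase that second methylene and might reverse your comparison.

We will therefore begin with ethyl, preserving the crystal's contacts and stacking, and keep further carbons if they also approach the ring. For each crystal, we will calculate the coupling inexpensively with both that cap and the whole chain, restoring carbons until the values match. We will then reuse those models, and name a winner only if the gap is well beyond the residual trimming error.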